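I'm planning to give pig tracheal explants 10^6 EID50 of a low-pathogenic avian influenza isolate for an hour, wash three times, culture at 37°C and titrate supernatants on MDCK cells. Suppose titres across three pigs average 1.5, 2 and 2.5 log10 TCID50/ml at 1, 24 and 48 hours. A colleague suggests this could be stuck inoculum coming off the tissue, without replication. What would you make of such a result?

The titres correspond to about 30, 100 and 300 TCID50/ml, all tiny beside the input. Influenza binds mucus and cell-surface sialic acids, survives washing there and can be released by its neuraminidase. Retention of a small fraction could therefore supply these amounts, and a sample taken just after washing would underestimate that reservoir. The colleague's suggestion is reasonable on quantity alone.

The time course fits it less well. Elution should be fastest in the first hours, while virus that enters cells uncoats and ceases to be infectious. Free virus also decays at 37°C, at very roughly half a log to a log per day. Carry-over should thus peak early and then level off or fall. To give 300 units at 48 hours, the reservoir would need to have held roughly thousands to tens of thousands, while releasing few by 24 hours and more afterwards. Protection in mucus could delay release, but this is a more strained explanation than modest production. Any medium removed at sampling would weaken it further.

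Assay precision is the other concern. The first value is probably near the detection limit, and a half-log step is close to the error of an endpoint titration. The overall tenfold rise is more convincing than the rise between 24 and 48 hours, which is the part that best separates the explanations. It matters whether each pig shows that later increase. EID50 and MDCK TCID50 are also different units, so a yield below the nominal input does not argue against replication.

The likeliest reading is limited, inefficient replication, with residual inoculum accounting for the 1-hour value and perhaps some of the 24-hour value. The titres alone do not prove this or demonstrate sustained spread. Nuclear nucleoprotein staining in the epithelium would confirm infection, and parallel explants treated with baloxavir, which should show elution and decay without new virus, would test the colleague's explanation directly.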